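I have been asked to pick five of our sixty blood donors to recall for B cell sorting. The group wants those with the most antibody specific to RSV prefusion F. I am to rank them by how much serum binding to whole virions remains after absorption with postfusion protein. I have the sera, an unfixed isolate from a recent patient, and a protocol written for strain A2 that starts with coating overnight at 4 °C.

My ranking will only mean something if the wells still display prefusion F. A2's protocol may not transfer, since many clinical isolates fare worse refrigerated than at 20 °C. If ours is sensitive, I would lose much of the very target I am ranking on and might recall the wrong people. Total F would look fine throughout.

So I will coat in PBS at a controlled 20 °C for one to two hours, block, and add sera straight away. I cannot dawdle, because prefusion F fades at 20 °C too.

The conformational evidence is thin and comes from suspended virus, so I need to check these starting conditions on plates. I will compare both temperatures at baseline, my coating time, 12 hours and 24 hours, counting any chilled purification as exposure. Triplicate AM22 wells give P and matching palivizumab wells give T, each minus background. Retention is P/(P + T) divided by its baseline value.

I will take the best retention with adequate T, put both antibodies on every plate, and only then rank donors.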